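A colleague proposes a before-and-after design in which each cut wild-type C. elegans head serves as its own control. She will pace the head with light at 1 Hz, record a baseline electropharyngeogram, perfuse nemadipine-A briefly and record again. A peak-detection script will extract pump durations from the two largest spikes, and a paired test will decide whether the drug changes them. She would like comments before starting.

Pairing helps, but the script still measures E-to-R, which can remain unchanged in briefly treated heads although this drug lengthens paced contractions on video. She should also hand-mark the later r spike on the same pumps, blind to recording period. Support for E-to-r is limited and outcomes differ across labs, so her own traces must provide the check. If R-to-r shifts after perfusion, she should report both intervals, and if it stays put, E-to-R stands. If r is too faint, she should film the grinder before claiming that duration is unaffected.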